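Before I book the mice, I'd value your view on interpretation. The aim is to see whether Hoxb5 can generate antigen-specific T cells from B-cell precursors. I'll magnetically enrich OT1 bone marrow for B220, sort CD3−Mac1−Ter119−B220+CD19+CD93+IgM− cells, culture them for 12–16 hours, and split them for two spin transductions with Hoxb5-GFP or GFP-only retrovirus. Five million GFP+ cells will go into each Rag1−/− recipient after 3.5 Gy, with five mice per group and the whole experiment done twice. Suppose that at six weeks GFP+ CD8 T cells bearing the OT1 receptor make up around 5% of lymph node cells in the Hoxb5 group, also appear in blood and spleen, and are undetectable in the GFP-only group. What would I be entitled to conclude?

Let's ask what else could put GFP+ OT1 cells in those nodes. The obvious candidate is donor T cells slipping through the sort. Even 0.1% of five million is 5,000 cells, and T cells expand well in Rag1−/− hosts. But we have excluded CD3+ cells, selected several B-lineage markers and used a retrovirus that transduces resting T cells poorly. More importantly, we split one preparation, so both groups receive the same contaminants and the same opportunity for expansion. Ordinary carry-over cannot give 5% in one group and nothing in the other.

Would that cancellation fail if Hoxb5 acted on a rare contaminating stem or progenitor cell? It could in principle, but those cells would have to pass the CD19 and B220 gates, and they can already make T cells without Hoxb5. We would expect at least occasional GFP+ T cells in controls across two experiments. An entirely Hoxb5-dependent contribution from such contaminants is therefore the less likely explanation. Finding clonal immunoglobulin heavy-chain VDJ rearrangements in the sorted T cells would confirm their ancestry directly.

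We can conclude that Hoxb5 expression enables the sorted pro/pre-B population to generate OT1-bearing CD8 T cells that populate blood and lymphoid organs, with B-to-T conversion the best-supported reading. The design supports booking the mice. Their receptor specificity comes from the OT1 transgene, and we would need a SIINFEKL response assay before also calling them functional.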